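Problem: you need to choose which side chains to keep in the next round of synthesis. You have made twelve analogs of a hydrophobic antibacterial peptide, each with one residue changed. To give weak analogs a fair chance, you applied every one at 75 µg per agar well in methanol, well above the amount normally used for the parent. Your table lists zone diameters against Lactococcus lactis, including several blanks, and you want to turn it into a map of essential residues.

Retest before assigning any residue a role. Heavy loading can erase the zone of an active hydrophobic peptide, so a blank could make a dispensable side chain look essential.

Find the parent's best dose and compare the analogs there first. Then cover 0.05 to 100 µg at constant solvent volume before labeling any analog inactive. Base the map on each compound's largest zone and its lower and upper active limits. How often zones vanish this way is unknown, so plate each blank analog's original dose next to its own dilutions.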